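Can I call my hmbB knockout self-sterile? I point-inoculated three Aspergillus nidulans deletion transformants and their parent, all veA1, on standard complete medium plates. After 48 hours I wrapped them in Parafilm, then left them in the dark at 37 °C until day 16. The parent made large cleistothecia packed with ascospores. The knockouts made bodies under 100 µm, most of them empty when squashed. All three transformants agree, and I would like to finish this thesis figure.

Not yet. Wrapped plates can understate this mutant's spore yield several hundredfold while the parent looks perfectly healthy. It seems to need intermediate oxygen restriction, so ordinary unwrapped plates fail too.

1. Most importantly, repeat with 40–45 mL of complete medium per 9 cm dish and never seal the lids. Leave room for free colony edges, incubate in darkness at 37 °C and watch for drying.
2. Keep wrapped and standard unwrapped plates beside them. The evidence is limited and the oxygen explanation is inferred, so confirm the effect in your dishes.
3. Harvest separate plates at two, four and six weeks. Spores take four to six weeks to become plentiful, but viability slides from around one percent towards nothing. Week four is a sensible compromise.
4. Search the perimeter for occasional bodies of about 200 µm, and tally them apart from the miniatures.
5. Clean, measure and crush at least ten individually. Count spores microscopically, excluding reddish granules.
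6. Plate at least 100,000 mutant spores, pooling as needed. Percentage viability is 100 × colonies / spores plated.

Give agar volume, closure, age and sampling position in your legend.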